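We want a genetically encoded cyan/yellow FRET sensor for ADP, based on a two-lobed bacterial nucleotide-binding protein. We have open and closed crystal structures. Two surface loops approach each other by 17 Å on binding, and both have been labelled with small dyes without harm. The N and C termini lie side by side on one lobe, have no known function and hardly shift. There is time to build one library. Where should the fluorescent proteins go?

Most people would insert them into the moving loops, reasoning from E = 1/[1 + (r/R0)^6] that changing the separation r gives the largest change in efficiency. That assumes that the protein still works and that R0 is constant.

The first assumption is unsafe because each fluorescent protein weighs about 27 kDa. Two insertions can disturb folding or closure where dyes did not.

The second is unsafe because R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. Rearranging gives E/(1 − E) ∝ κ²/r^6. At fixed separation, halving κ² therefore takes E from 0.50 to 0.33. Tightly tethered fluorophores need only turn, so adjacent termini can respond while leaving the binder intact. You cannot predict the useful angles, but circular permutation lets you sample them.

1. Build donor–linker–intact binder–linker–acceptor with exchangeable cassettes.
2. Cross all native and circularly permuted donors and acceptors without preselecting. Five of each gives 25 pairs.
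3. Record full emission spectra at low and high ADP. Keep clones whose two peaks reproducibly move in opposite directions, whether FRET rises or falls. Reject other intensity changes.
4. Vary each linker independently over three, five and seven residues, leaving polyproline until last.
5. Confirm reversible FRET by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone).
6. Titrate purified sensor with ADP, ATP and mixtures. Fusion can alter selectivity, and millimolar cytosolic ATP could mask ADP.
7. Recalibrate in the destination compartment.

Terminal fusion can yield more hits than double insertion, but the comparative evidence is narrow, and both explanations are likely rather than proven. Your spectra will show whether it suits this protein. If the library fails, try exposed loops away from the binding pocket.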